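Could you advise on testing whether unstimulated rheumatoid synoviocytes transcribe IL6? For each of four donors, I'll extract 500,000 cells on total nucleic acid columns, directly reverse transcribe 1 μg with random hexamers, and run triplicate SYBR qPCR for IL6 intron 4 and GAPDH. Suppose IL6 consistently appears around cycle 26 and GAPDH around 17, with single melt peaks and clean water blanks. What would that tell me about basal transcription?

I'll start with what an intron 4 amplicon can be copied from. Unspliced IL6 RNA contains that sequence, which is why it can report transcription, but so does the IL6 gene in every cell. Total nucleic acid columns retain DNA, and going directly to reverse transcription carries it into the PCR.

Would there be enough to give cycle 26? At roughly 6 pg per cell, 500,000 cells contain 3 μg of DNA, alongside perhaps 5 to 10 μg of RNA. A 1 μg input could therefore hold around 250 ng of DNA, or about 80,000 copies of the locus. If one to five per cent of that goes into each well, I get roughly 800 to 4,000 copies, which would typically appear around cycles 25 to 28. DNA alone could account for the entire signal.

Do the controls help me? Genomic DNA and unspliced cDNA give the identical product, so both produce the same single melt peak. Water blanks contain no sample DNA. GAPDH at 17 fits abundant mRNA and successful reverse transcription, but says nothing about the source of the intronic product. Agreement between donors is also just what I would expect from two gene copies per cell.

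So this result would not tell you whether IL6 is basally transcribed. The cells may well transcribe it, but my likeliest reading is that much or all of the cycle 26 signal is genomic DNA. I would treat the extracts with DNase, requantify the RNA and run each donor with and without reverse transcriptase. On the present extracts, I expect those two reactions to come up close together. After DNase, an intronic signal at least about five cycles earlier than its no-enzyme control would support basal transcription, particularly if it falls after brief actinomycin D treatment.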